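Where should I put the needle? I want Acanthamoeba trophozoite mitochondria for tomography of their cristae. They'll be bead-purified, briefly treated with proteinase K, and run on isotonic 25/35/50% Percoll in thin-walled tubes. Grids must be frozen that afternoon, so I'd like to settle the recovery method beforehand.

Best answer: You're shaving a particle and then relying on how well it floats. Whatever clings to its outside contributes to that, so severing the connections can relocate it even though its interior is unchanged.

Mitochondria probably come out of the cell wearing light fragments of other membranes, rather like a life jacket, which protease would unfasten. Aim at the customary 25%/35% boundary and you risk spending your microscope session on nearly empty grids.

In this organism, digestion sends intact mitochondria down to 35%/50%. Don't look higher on the theory that the beads come off, as they make no difference to the interface. Run an untreated tube for comparison, pierce the treated tube at the lower band, and draw about 2 mL. Add 12 mL of isotonic buffer and pellet at 15,000 g for ten minutes. Hold the upper fraction on ice until you've screened both.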